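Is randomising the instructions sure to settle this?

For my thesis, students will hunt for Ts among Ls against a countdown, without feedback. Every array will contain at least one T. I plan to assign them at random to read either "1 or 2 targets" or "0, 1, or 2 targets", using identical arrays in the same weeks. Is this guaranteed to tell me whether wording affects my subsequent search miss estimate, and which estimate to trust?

Analyse single-target and dual-target accuracy separately in each arm, because the combined score hides what moved. With enough participants, your design will then settle whether wording matters. It won't tell you which estimate is truer.

Multiply the easy and hard lone-target hit rates to get the baseline, then subtract the proportion of pairs fully found. Also record false clicks and time spent on missed targets, counting each timeout as the whole countdown.

People told "1 or 2" persist longer when they have found nothing and have a higher baseline, yet complete pairs about as often. Wording is the probable reason, and seeing that pattern between your randomised arms would confirm it for your task. If hits and false clicks rise without longer searches, that points to greater willingness to click doubtful items.

As for trust, promising a target may lift the baseline, but suggesting empty arrays that never come could equally depress it.

Run the experiment, publish both scripts, and adopt for later work the one that matches the expectations you want to model.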